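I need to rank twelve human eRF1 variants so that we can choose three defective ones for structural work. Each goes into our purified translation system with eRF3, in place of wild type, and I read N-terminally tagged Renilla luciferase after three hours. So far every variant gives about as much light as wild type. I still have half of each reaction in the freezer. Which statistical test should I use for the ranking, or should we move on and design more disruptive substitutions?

Luciferase activity after hours in a purified system can stay nearly normal with no release factors at all. Ribosomes apparently read through the stop and produce an extended enzyme, so even a dead variant could score like wild type. Keep your panel, and rank it by product length.

1. Work out the possible extensions from your transcript. Each codon up to the next in-frame stop, or the end of the RNA, adds about 0.11 kDa. Select a gel accordingly.

2. Make fresh reference reactions with wild type, with neither release factor, and without an elongation factor. Measure their light and blot them for the tag beside your frozen samples.

3. See whether the factor-free lane shifts upward. This is the deciding control, since the behavior rests on one system and has not been consistent across labs. Without that shift, a normal band cannot clear a variant.

4. Quantify all product bands, since a ladder can pass for low yield. Use larger reactions if needed, and deplete tagged elongation factor if it distorts the lanes.

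5. Add RNase A to aliquots. Count resistant upper bands as probable extensions and sensitive ones as peptidyl-tRNA, which a variant might also accumulate. Use neutral-pH gels with a known staller to track it.

6. Probe each cell-derived ingredient, at its per-reaction amount, for eRF1 and eRF3 against standards down to about 2% of the working dose. Carried-over wild type could hide defects.

7. Score normal-length product as a fraction of the total, relative to both the wild-type and factor-free lanes, since the latter may contain some too. Confirm your three candidates on a second protein.

Keep luminescence as supporting data on a linear scale. Separating close values takes roughly 16 × (pilot SD / difference)² independent reactions each, for 80% power at 5% significance. A shorter incubation or a direct peptide release assay may distinguish close variants with less effort.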